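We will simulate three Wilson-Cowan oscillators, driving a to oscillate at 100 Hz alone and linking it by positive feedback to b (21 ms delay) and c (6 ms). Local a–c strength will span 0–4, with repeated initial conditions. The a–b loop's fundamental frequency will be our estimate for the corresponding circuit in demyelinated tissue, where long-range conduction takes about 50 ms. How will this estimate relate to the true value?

If I imagine this estimate proving wrong despite a tidy coupling sweep and agreement across initial conditions, I look for something none of those runs varied. That is the a–b delay, fixed at 21 ms when the tissue's is about 50 ms.

A delayed feedback loop's fundamental is set mainly by its round-trip time. Taking the delays as one-way, the model's round trip is 42 ms, giving roughly 24 Hz, while the tissue's is 100 ms, giving roughly 10 Hz. If the figures are already round trips, both frequencies double and the ratio stays the same.

Could the nodes' own response times hide the mismatch? They would have to be long compared with the delays, but a node oscillating at 100 Hz responds within a few milliseconds, so they should only trim the ratio. The drive and a–c coupling may change which harmonic dominates, but won't make the two loop times equal.

I therefore expect the estimate to be too high by a factor of roughly two to 2.4, about 24 Hz against a true value near 10 Hz. I would rerun the sweep with a 50 ms a–b delay and take the fundamental from that.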